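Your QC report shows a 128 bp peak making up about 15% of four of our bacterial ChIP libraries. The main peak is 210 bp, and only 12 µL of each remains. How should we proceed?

The 128 bp peak is almost certainly adapter dimer, and I'd remove it before sequencing. Dimers cluster more efficiently than real inserts, and if that 15% is by mass, they already make up over a fifth of the molecules. The difficulty is that your 210 bp library is close in size, so the usual 0.8x bead cleanup would lose much of it.

Measure each library by Qubit using 1 µL. If the four have distinct indexes and are going on the same run, pool about half of each, balanced by the molarity of the main peak. That gives you more DNA to handle in one tube and leaves a reserve. Bring the pool to 50 µL with 10 mM Tris so the ratio is accurate, then add 55 µL of well-mixed, room-temperature SPRI beads (1.1x). Bind for five minutes, wash twice with fresh 80% ethanol, dry briefly and elute in 15 µL. Keep the supernatant until you've checked recovery, because adding more beads can rescue lost library.

Rerun the trace, aiming for dimer below about 1%, or your sequencing facility's limit. If some remains and the yield is good, repeat the cleanup once, expecting some loss each round. Quantify the final pool by qPCR afterwards, since dimers amplify in that assay too.

If beads don't separate them, run the pool on a 6 to 8% native polyacrylamide gel and cut from about 165 bp to the top of the library smear. This resolves the two better, though recovery is usually lower. If you end up short of material, add three or four PCR cycles after cleanup, as amplifying beforehand favours the dimer.

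For libraries too dilute to risk, around 2 nM or less, ask about sequencing them unchanged as a small share of a clean run. Bacterial ChIP usually needs only 5 to 10 million usable reads, so the waste may be affordable. Whichever route you take, give the matching inputs the same size selection so they remain comparable.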